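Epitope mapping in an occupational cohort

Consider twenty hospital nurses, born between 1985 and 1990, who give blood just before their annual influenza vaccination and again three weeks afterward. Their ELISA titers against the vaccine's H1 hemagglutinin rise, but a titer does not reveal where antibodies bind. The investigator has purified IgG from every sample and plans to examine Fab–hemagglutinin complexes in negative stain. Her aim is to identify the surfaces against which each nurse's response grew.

The most consequential choice is which hemagglutinins to image. These nurses carry memory B cells from earlier strains, and a vaccine can activate those cells through many weak contacts acting together. Imaging demands more, because a single Fab must remain attached throughout purification. A boosted antibody may thus be invisible on the vaccine protein and plain on an older one. More Fab or longer incubation cannot stop dissociation once free Fab is gone.

Begin by expressing trimeric ectodomains of the vaccine H1 and likely earlier exposures, here strains from about 1991, 1999, and 2009. Digest the IgG and pair both bleeds with every antigen in separate tubes, as the strains are indistinguishable in stain. Never omit the first bleed on an older strain, or longstanding antibodies will pass for boosted ones.

Use about 500 µg of Fab/Fc digest per 10 µg of antigen, and allow 16–20 hours at room temperature. After size exclusion, stain promptly at about 20 µg/mL on a uniform schedule. Record 100,000–400,000 particles per complex, judging occupancy from side views and distinguishing neighboring epitopes by three-dimensional classification.

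Score a site as boosted if it emerges or grows between bleeds on any one antigen. Particle counts depend on affinity and are not titers, and an unseen site is merely undetected.

Test sites confined to older strains by competition assays on paired sera. If a matching monoclonal can be isolated, measure its Fab kinetics on both proteins. Weak but real binding to the vaccine antigen supports recall. To image that interaction, incubate a threefold molar excess of Fab with antigen for an hour and omit size exclusion.

This practice rests on little direct evidence. Purification loss is a plausible but unproven cause, and how often sites are missed within a subtype is unknown. A pilot on several nurses will show which antigens add sites and merit the microscope time.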